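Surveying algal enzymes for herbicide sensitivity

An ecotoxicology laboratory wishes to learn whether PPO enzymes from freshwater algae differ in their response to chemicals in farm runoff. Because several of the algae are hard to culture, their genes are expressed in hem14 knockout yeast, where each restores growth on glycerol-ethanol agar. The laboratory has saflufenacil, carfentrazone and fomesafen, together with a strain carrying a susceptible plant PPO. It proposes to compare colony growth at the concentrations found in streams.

Stream concentrations would probably make every enzyme look tolerant. Inhibiting yeast can require several hundred times the concentration that halves purified enzyme activity. The medium also matters. Uptake of a weak acid probably follows its uncharged fraction, 1/(1 + 10^(pH − pKa)), which for saflufenacil (pKa 4.4) is about 96% at pH 3 and 2.5% at pH 6. Carfentrazone is instead weaker at pH 3, so each compound needs its own calibration.

Pour agar at both pH values, acidifying only once the autoclaved medium has cooled. Expose the susceptible reference to twofold series centered on 500 µM saflufenacil and 100 µM carfentrazone, and inspect for precipitation. These doses have only qualitative support from one plant enzyme and may not transfer. Adopt the pH and dose that almost abolish reference growth. Then score about four biological replicates per algal construct against herbicide-free agar with identical pH and solvent.

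If the reference survives throughout, as can happen even with a potent inhibitor like fomesafen, assay the enzymes directly. Plate doses neither rank the chemicals' potency nor define safe levels in water.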